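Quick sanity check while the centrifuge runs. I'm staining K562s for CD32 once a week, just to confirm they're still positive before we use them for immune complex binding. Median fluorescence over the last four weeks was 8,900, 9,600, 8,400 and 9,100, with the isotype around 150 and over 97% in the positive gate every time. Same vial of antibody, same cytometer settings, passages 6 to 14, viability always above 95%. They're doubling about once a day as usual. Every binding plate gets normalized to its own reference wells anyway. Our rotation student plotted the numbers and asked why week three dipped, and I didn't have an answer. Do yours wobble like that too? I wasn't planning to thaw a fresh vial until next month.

That wobble is normal, and your cells are fine. The four readings average 9,000 with a CV of about 5.5%, and week three is only 7% below the mean. Stains done on different days commonly vary by 10 to 20%, even with the same antibody and settings. Small differences in cell number, staining time, culture density and the cytometer itself are enough to do it, so there probably isn't a single cause to find.

For your student, replot the numbers with the axis starting at zero and the isotype included. Even the lowest week is 56 times background, there is no trend with passage, and normalizing each binding plate takes care of shifts this small.

I'd only look into it if you saw one of these:

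- The median falls for several weeks running, or drops below roughly 6,500 and stays there on a repeat stain.
- The positive fraction slips below about 90%, or a dim shoulder appears on the histogram.
- Growth slows, viability drops, or the raw signal in your reference wells starts shrinking.

In that case, check the cytometer's bead QC and try fresh antibody, then thaw new cells if the signal is still low. For now, carry on with the binding assays and thaw next month as planned.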